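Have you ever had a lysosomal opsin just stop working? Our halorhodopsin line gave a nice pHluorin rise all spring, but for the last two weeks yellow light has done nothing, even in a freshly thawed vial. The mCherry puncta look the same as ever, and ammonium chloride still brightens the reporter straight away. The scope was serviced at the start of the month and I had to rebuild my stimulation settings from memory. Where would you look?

I'd look at the yellow light first. A fresh vial, normal puncta and a good ammonium chloride response argue against the cells or reporter, and the timing points to the service or rebuilt settings.

1. Too little light may be reaching the cells. Halorhodopsin moves one ion per absorbed photon at best, so a dose that images mCherry nicely can do very little. Put a power meter at the sample plane, run the actual protocol, and divide by the illuminated area. Aim for roughly 5 to 10 mW/mm² at 560 to 590 nm as a starting point. If it's low, check the selected line, filter, dichroic, neutral density and field stop, and ask the engineer what changed.

2. The timing may be wrong. The pump stops within milliseconds of the light going off, so brief pulses or illumination only during exposures may no longer add up to a pH change. Watch whether the yellow stays on between frames, and try two to five minutes of near-continuous light. Metadata from a spring image file may give you the original settings, including the objective and stimulation region.

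3. If the light checks out, suspect retinal, since mCherry glows whether or not the opsin has its chromophore. A degraded stock or new serum lot would affect the fresh vial too. Add fresh all-trans retinal at 1 to 5 µM for a few hours or overnight, protected from light.

The quickest test is to hold the mCherry excitation on at high power for a couple of minutes, pausing only for pHluorin frames. It overlaps halorhodopsin's absorption well and bypasses your stimulation protocol. Run dishes with and without fresh retinal, plus reporter-only cells to catch light artefacts, and finish with ammonium chloride.

If neither dish responds, try another microscope and your spring imaging buffer recipe before rederiving the line. Once it works, save the settings with the measured power.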